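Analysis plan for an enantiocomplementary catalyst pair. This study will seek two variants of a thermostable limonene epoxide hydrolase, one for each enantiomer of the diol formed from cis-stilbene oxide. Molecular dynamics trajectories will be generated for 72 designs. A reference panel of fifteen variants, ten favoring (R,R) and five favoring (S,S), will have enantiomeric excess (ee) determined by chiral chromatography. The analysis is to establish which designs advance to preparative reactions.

**Qualification of the screen.** No design will be excluded on simulation data until the scoring protocol has been tested on the reference panel. The customary score, a count of near-attack conformations, points to the wrong enantiomer in approximately half of cases for this enzyme and substrate. Applied untested, it would remove useful designs.

Geometric criteria will be set beforehand, and each reference variant will be assigned the enantiomer with more qualifying frames. Agreement will be reported separately for the two preference classes. Qualification requires recovery of both classes and more than ten correct assignments, since labeling the whole panel (R,R) already achieves ten.

**Response to failure.** Counts that do not qualify will play no part in selection. We will not extend trajectories or add starting structures, as neither restores the prediction. Designs will instead be assayed directly, with a short list eligible for density functional theory (DFT) beforehand.

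**Transition-state calculations.** Each cluster will contain 319–354 atoms, covering the epoxide, attacking water, catalytic residues and pocket lining. Protonation states will be assigned, truncated bonds capped and boundary atoms held fixed. Both competing transition states will be optimized using B3LYP-D3(BJ)/6-31G(d,p). Zero-point and SMD solvation corrections (dielectric constant 4) from the same level will be added to 6-311+G(2d,2p) single-point energies. The lower corrected energy will define the predicted enantiomer.

**Limits on interpretation.** This model yields the correct direction where counting does not, but the evidence is limited and concerns highly selective enzymes only. It will therefore first be tested on reference variants from both classes, to the same standard. Only the sign of the gap will be used. Its magnitude carries an error of about 5 kJ/mol, occasionally larger, and could place the best design last. For weakly selective designs, the sign itself will not be relied upon.

**Final selection.** Every nominated design will be assayed, and the one with the highest measured ee in each direction will advance.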